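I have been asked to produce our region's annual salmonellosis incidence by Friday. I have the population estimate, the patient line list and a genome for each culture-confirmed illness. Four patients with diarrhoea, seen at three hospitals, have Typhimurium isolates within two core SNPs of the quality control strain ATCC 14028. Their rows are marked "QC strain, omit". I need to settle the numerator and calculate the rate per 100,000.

The rate depends on those four rows, and I see no evidence for omitting them beyond the match. Descendants of 14028 occur in livestock, produce and patients, sometimes with core genomes identical to laboratory stocks. Each result could reflect contamination, a laboratory-acquired infection or an ordinary infection. I will count all four provisionally unless independent evidence indicates contamination.

First I will ask every laboratory that handled the specimens which controls it used and when. Simultaneous manual handling would raise my suspicion, while absence of the strain would make contamination unlikely.

Next I will examine the whole assemblies, excluding stray DNA. Engineered markers indicate laboratory origin, and newly acquired natural plasmids or prophages favour time outside. Probably I will find neither, which settles nothing.

I also need food, animal and laboratory exposure histories, verified sources for related genomes, and independent cultures of any remaining or fresh stool.

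On Friday I will report cases divided by population, times 100,000, noting that four included cases have unresolved sources. Their similarity alone does not make them an outbreak.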